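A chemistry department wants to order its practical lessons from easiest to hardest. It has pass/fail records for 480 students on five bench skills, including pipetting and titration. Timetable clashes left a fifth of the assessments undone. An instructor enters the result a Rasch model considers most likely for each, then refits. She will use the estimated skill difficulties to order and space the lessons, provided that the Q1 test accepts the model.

Question 1. Would a rejection show that the skills do not share a scale?

It would not. Her entries convert probabilities into certainties determined by the other results. That artificial pattern survives refitting, so Q1 could condemn a correct model about as often as not, even with wholly random clashes.

Question 2. Where should the lesson difficulties come from?

She should fit only the assessments taken, by marginal maximum likelihood, and corroborate fit using students who took all five. Drawing passes at random with probability 1/(1 + exp(δ − θ)), for difficulty δ and ability θ, also keeps Q1 near its nominal level. However, it can distort the gaps between difficulties, which she needs for spacing lessons.

Question 3. What if Q1 still rejects?

Some excess rejection remains without filling, and its size is not well established. She should simulate classes from her model, remove a fifth of results, both randomly and mostly from weaker students, and reanalyse. Comparing rejections and difficulty spread with the intact classes shows what her procedure contributes.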